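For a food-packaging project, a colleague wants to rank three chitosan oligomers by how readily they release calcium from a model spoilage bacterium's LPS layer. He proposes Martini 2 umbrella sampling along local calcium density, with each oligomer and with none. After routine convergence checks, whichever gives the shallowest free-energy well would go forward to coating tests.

Profiles like these are assembled from separate simulations, each holding a patch near a chosen calcium density. The restraint sets the amount of calcium without ensuring that its surroundings stay fluid. In Martini 2 Ra-LPS/POPE, depletion freezes ions, core sugars and water, and colistin lowers the depletion needed. That is probably why colistin stiffens the well there while slightly softening it in atomistic simulations, though the two differ in several ways.

His membrane and additives are different, so this is grounds for checking. If the oligomers shift a freezing threshold by different amounts, his ranking could reflect that, and convergence would not warn him.

He should plot the lipid A phosphates' average root-mean-square fluctuation for every window in all four systems, taking an unrestrained, additive-free layer as normal. Wherever motion drops, and throughout the fitted range, he should look for sharp spots in headgroup water maps averaged over matching intervals.

I would approve the plan with that screen added, frozen comparisons declared confounded, and the winner's effect confirmed in another force field.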